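Read hastily, a fly that sleeps more during neuronal activation and less afterwards has simply had its fill of sleep. But the two phases can depend on different cells. The supposedly brain-specific genetic driver also labels nerve cord neurons, which probably cause the later drop.

Salivary glands can likewise seem essential, because larvae die when "gland-specific" drivers switch on a death gene. Glandless larvae can in fact survive on moist food, so the drivers probably hit vital tissues too. Each time, the advertised tissue gets credit for everything the driver does.

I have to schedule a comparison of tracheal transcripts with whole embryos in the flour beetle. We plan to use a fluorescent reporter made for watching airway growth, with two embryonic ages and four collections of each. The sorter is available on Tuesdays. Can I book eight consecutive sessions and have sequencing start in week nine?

That calendar assumes that a tool named for one tissue selects nothing else. Expression that didn't matter to its first users counts fully once every marked cell is stimulated, killed or collected. My reporter corresponds to the drivers, and any fluorescence outside the airways to the nerve cord. I could spend eight weeks compiling an inflated list of tracheal genes.

For beetles this is only a suspicion. In Drosophila, however, the standard tracheal imaging enhancer, breathless, sorts poorly: it also labels midline, amnioserosa, lateral ectoderm and endoderm, enriches trachealess only about twofold, and isn't rescued by a midline control. So I'll first schedule high-gain imaging of whole embryos at both ages. One pilot session follows, with several gates and qPCR for trachea, every other labelled tissue and an unlabelled one. If other labelled tissues are enriched as strongly as trachea, I'll replace the reporter before booking the rest.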